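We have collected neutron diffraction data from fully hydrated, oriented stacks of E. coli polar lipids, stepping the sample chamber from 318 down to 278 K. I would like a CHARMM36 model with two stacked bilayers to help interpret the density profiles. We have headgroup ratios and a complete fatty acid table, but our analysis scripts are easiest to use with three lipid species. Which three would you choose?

Most people would take the commonest native species for each headgroup. That can give cold bilayers that are too thick and ordered, distorting your calculated profiles. Palmitoyl at every sn-1 position makes half the chains saturated, against roughly 37% in this extract. Omitting minor chains also removes irregularity that hinders packing, so correcting saturation alone may not suffice.

Sort your entire table into saturated, unsaturated and cyclopropanated chains, and match those totals alongside the headgroups. Use oleoyl (18:1 Δ9) for the unsaturated class. Although it is not native, it bends nearer mid-chain than Δ11 and restores some disorder. Keep the cyclopropane at 9,10.

Begin with 72% POPE, 23% PG carrying two cy17:0 chains, and 5% cardiolipin carrying two palmitoyls, one oleoyl and one cy17:0, then adjust to your table. The PG deliberately has no saturated chain.

This has not worked equally well for everyone. Simulate the full composition too, replicating microsecond runs at 278 K, and compare the values and temperature slopes of area, thickness and trans dihedral fraction. About 0.02 nm of excess cold thickness may remain.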